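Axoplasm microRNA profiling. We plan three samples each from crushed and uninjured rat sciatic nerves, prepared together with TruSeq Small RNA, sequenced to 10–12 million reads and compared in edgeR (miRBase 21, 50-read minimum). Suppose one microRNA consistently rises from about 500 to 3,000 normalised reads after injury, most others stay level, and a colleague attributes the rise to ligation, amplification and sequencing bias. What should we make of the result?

Your colleague is right that molecules get lost unevenly along the way. Extraction recovers some small RNAs better than others, adapter ligation strongly favours certain ends and structures, and reverse transcription, PCR, size selection and sequencing add their own preferences. But you are comparing the same sequence in libraries prepared together. If only a tenth of it gets through, that applies to both groups and cancels in the ratio. To explain your result, its recovery would have to be sixfold better in the injured samples specifically, while most other microRNAs were unaffected. Injury could alter its ends and hence ligation, but that would take a wholesale isoform switch, which is unlikely and would show in the reads.

At the counting step, a fall in a dominant microRNA could inflate the share of everything else. However, edgeR's normalisation addresses that, and the others would rise together, whereas yours mostly stay level. Both 500 and 3,000 are also well clear of your 50-read filter and of counting noise.

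I would read this as a real, roughly sixfold increase (about 2.6 log2 units) in that microRNA's relative abundance in your axoplasm preparations after injury, and report it with its edgeR adjusted P value. Library bias limits comparisons between different microRNAs and conversion of reads to absolute copies, but it is a poor explanation for this rise.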